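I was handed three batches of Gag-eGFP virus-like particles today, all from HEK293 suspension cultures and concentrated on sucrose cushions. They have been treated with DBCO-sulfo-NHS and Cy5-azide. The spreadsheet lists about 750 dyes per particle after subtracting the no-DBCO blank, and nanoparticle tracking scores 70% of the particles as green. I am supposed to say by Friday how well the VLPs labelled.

The other 30% are presumably extracellular vesicles, and coming from the same cells doesn't make them equally reactive. At 750/0.30 = 2,500 dyes each, they would account for everything.

I'll measure E, the dyes per vesicle, on mock-transfected material with matching culture history, vesicle concentration and reaction conditions. Assuming those vesicles resemble ours, each VLP averages (750 − 0.30E)/0.70, with replicate errors propagated.

I'll also image both channels and report the fraction of Gag spots with Cy5 within 200 nm. It could be just a few percent, although apparent negatives might still hold tens of dyes.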